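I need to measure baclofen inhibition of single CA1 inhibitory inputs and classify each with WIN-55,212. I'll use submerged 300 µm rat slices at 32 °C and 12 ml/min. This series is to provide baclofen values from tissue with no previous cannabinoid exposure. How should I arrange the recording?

Two drugs on one input raise the question of whether the first will clear. Long WIN applications reverse poorly, probably through accumulation in tissue. When classification must come first, a two-minute pulse at 1 µM and about five minutes of washing can get around that.

However, WIN can only carry over into what follows it, and your baclofen values must come from unexposed tissue. Even a fully recovered pulse would break that requirement, so the conventional order is right.

Take a fresh slice, record a baseline, and apply 10 µM baclofen for five minutes, measuring during minutes 3–5. Wash back to baseline, then finish with a standard WIN application of ten minutes or more.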